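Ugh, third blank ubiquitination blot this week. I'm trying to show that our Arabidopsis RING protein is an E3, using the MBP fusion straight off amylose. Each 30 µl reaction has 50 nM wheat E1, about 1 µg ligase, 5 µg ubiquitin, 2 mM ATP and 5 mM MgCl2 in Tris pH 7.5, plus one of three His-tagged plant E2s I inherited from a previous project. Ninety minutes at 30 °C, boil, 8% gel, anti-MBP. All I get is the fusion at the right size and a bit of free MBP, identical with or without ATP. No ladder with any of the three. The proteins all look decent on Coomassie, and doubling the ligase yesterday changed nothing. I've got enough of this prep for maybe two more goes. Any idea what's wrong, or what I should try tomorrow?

My best bet is inactive or mismatched E2s, or dead E1. Before spending more ligase, incubate E1, each E2, ubiquitin and fresh Mg-ATP for 10 minutes, then run nonreducing 15% gels with and without DTT in the samples. Look for a DTT-sensitive band 8 kDa above the E2. If none charges, replace the E1 first.

Meanwhile, reprobe your blots with anti-ubiquitin, since anti-MBP misses low conversion and free chains. If any E2 is Ubc13-type (UBC35/36), it usually needs a UEV partner to build chains, so try it with and without one, checking for monoubiquitination and, on a 15% gel, di-ubiquitin.

For your next go, borrow active AtUBC8 or human UbcH5b, which suit most RINGs. Use 0.5 to 1 µM, include a known E3 and a minus-ATP lane, and transfer the stacking gel too.

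If only the control E3 works, remake yours with 50 µM ZnCl2 in the culture and no EDTA, which standard amylose buffer contains and which can strip RING zinc.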